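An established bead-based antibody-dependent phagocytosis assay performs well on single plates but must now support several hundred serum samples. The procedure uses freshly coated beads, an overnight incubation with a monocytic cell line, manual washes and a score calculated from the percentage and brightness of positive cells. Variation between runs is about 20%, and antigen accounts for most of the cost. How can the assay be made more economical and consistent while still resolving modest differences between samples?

Start by titrating antigen per bead, since coating often uses a large excess. Choose the lowest amount that preserves separation between weak, medium and strong sera. Then coat in bulk, confirming refrigerated stability against fresh beads.

For consistency, use one cell bank at a fixed passage range, density and bead-to-cell ratio. Standardise incubation time, automate washes if possible and fix before reading. Normalise scores to a pooled serum curve on every plate, with independent controls for acceptance.

Run duplicates at two nonsaturating dilutions, balancing groups across plates and keeping each subject's samples together. Preserve that replication, because it helps resolve modest differences.

Compare both protocols on about 20 sera over three days, aiming for 10 to 15% variation. If cost remains limiting, halve beads and cells together, still acquiring 2,000 cells per well.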